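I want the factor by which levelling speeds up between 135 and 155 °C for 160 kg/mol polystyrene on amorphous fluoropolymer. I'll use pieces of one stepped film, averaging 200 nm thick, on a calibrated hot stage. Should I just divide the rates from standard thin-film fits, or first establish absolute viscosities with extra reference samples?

Temperature error is the usual worry, but your stage is calibrated.

Your fits do hold one thing fixed, zero slip, and a wrongly fixed term contaminates whatever is fitted. On this coating, slip length plateaus at 300–350 nm above roughly 100 kg/mol. It scales as monomer size times monomers between entanglements, and is tens of nanometres only for short chains. Absolute viscosities would therefore come out nearly sixfold low.

To spoil a ratio, though, that factor must differ between runs. It depends on slip length and thickness. Your pieces share one thickness, and slip length shows no detectable temperature dependence from 120 to 160 °C, so it cancels. Take the first route, fit both sets in the ordinary way, and divide the 155 °C rate by the 135 °C rate.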